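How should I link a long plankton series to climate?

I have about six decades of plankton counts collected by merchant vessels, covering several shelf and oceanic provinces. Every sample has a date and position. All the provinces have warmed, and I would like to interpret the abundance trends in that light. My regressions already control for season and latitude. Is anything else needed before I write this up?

Yes, find out whether your samples warmed along with their provinces. Ships change routes, and an east–west shift can cross temperature differences larger than sixty years of warming without changing latitude. The resulting bias can be as big as the whole climate signal, so even the sign is uncertain.

Take one gridded sea temperature product and run this model twice per province:

temperature = month effect + a × centered latitude + b × year + error

First use the complete grid in all months. Then use only the cells and months with plankton samples, keeping the binning and weights of your abundance analysis. Put the two values of b side by side with their confidence intervals. A constant temperature offset does not spoil a trend, so judge monthly means separately.

Your shelf provinces may well agree, and I would be most wary of the oceanic ones. Evidence for that contrast is limited, however, so test each. Wherever a mismatch remains, restrict your conclusions to the sampled locations and do not credit regional warming without independent support.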